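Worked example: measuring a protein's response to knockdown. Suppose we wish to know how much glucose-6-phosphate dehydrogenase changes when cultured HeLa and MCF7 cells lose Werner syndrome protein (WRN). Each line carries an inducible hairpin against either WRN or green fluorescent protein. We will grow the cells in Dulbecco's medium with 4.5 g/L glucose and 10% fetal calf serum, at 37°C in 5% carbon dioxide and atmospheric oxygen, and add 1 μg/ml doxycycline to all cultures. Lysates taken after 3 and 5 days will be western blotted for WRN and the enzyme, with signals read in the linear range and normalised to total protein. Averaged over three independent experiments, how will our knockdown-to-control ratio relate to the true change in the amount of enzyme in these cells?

Within the linear range, a background-subtracted band is proportional to the amount of enzyme loaded. Antibody affinity and detection efficiency are shared by samples on the same blot, so they cancel in the ratio. Normalising to total protein corrects for loading and transfer without relying on a housekeeping protein that might itself respond to knockdown.

We might ask whether high glucose, atmospheric oxygen or doxycycline matters, since this enzyme supports antioxidant defence. These conditions could influence its level, but knockdown and control cultures share them, and we are asking about the change in these cells as grown. They do not alter how faithfully the blot reports that change.

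What remains is ordinary experimental scatter, roughly 10 to 20% after averaging three experiments. For each line and time point, our ratio will therefore be a good estimate of the true change in enzyme per unit of total protein, with a real halving reading as about 0.4 to 0.6.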